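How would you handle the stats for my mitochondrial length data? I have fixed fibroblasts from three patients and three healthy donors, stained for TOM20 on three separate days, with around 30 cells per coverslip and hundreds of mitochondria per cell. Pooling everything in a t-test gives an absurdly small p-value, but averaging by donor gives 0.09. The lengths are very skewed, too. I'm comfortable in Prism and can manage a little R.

The donor analysis is the right one. Your claim is about patients versus controls, so n is three per group, and pooling mistakes thousands of related measurements for independent ones. A p-value of 0.09 leaves the question open, since six people can only reliably reveal a very large effect.

I would analyse it this way:

1. Log-transform the lengths to reduce the skew, then average within each cell so that cells with many fragments don't dominate.
2. Average the cells on each coverslip, then the three days for each donor.
3. Compare the six donor values with an unpaired t-test. Prism's nested t-test, with donors as subcolumns and day means as rows, should give essentially the same answer.
4. Back-transform the difference and its 95% confidence interval to report a ratio of geometric means, alongside the exact p-value.
5. Make a SuperPlot, with faint points for cells and large symbols for donor means, coloured by donor.

If staining days differ noticeably and the groups were unevenly spread across them, use a mixed model in R. With one row per cell and unique donor and coverslip IDs, load lmerTest and run:

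`summary(lmer(mean_log_length ~ group + factor(day) + (1|donor) + (1|coverslip), data = cells))`

Expect about four degrees of freedom for group. Hundreds would mean the nesting is wrong. Avoid Mann-Whitney, because with three per group its two-sided p-value cannot fall below 0.1.

Plot each donor's cumulative length distribution too, which will show whether one patient drives the effect or only the longest mitochondria change. Settle on your primary measure before retesting, and label any others exploratory.

For more power, add donors, since extra cells will barely help. Even two or three more controls matched for age and passage are worthwhile. If the patients share a known gene defect, rescuing it in each line would provide strong independent evidence.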